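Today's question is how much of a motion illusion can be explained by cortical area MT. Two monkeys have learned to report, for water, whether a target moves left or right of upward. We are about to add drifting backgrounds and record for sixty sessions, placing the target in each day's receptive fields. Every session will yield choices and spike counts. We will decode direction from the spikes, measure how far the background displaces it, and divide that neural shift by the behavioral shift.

That ratio depends on a denominator that our rewards can change. Reward physical direction, and the monkeys learn criteria that counter the illusion. Reward ambiguous trials always, never or randomly, and the other trials still produce one-sided errors worth correcting. Over a few dozen sessions, the behavioral shift shrinks, and MT appears to explain more than it does. So the reward boundary must track perception from the outset.

First, confirm stable, unbiased performance with a stationary background, and keep those trials interleaved.

Second, model all backgrounds at once:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Direction is x, Φ is the cumulative normal, λ covers lapses, and S_c is sensory noise. Each background has a perceptual shift P_c, which is zero when it is stationary. That anchor identifies the shared decision bias, D.

Third, choose informative priors, or the boundaries will swing for hundreds of trials. Use Gaussians for P_c, initially from other subjects, a zero-centered Gaussian for D, and gamma priors for S_c. Allow opposite drifts unequal effects.

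Fourth comes the step that matters most. Open each session at the prior means, and update trial by trial once all conditions have appeared. Give water for "right" when x exceeds the posterior mean of P_c, and for "left" otherwise. Never add D. Center the directions on each boundary where you can.

Fifth, refit the priors hierarchically overnight, regressing P_c on target eccentricity. Their widths should include day-to-day variation.

Finally, check. Beforehand, recover known shifts from simulated reward learners, even with priors two standard deviations wrong. During recording, subtract a time-independent model's prediction from each day's final estimate and regress the difference on session number. Drift toward smaller shifts suggests compensation.

We are assuming unbiased neutral perception, a common decision bias, and estimation that outruns learning. Animal validation is limited, and even a steady denominator could be wrong, so report the ratio with those conditions.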